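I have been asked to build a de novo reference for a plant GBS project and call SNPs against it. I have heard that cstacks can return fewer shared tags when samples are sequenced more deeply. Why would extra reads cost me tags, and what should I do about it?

The loss is real in some finger millet PstI/NdeI libraries, but its cause is unsettled. Errors might make deep loci look repetitive, or loci might split into entries too rare to pass the presence filter. For my plants, comparing merges on the deepest and most divergent samples would reveal a shortfall.

I can act without knowing why. I will pool sample-labelled consensus sequences as FASTQ, run ustacks -m 1, and filter at 50% presence. Almost identical tags mask SNPs, so I will collapse those matching at 98% or above before aligning.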